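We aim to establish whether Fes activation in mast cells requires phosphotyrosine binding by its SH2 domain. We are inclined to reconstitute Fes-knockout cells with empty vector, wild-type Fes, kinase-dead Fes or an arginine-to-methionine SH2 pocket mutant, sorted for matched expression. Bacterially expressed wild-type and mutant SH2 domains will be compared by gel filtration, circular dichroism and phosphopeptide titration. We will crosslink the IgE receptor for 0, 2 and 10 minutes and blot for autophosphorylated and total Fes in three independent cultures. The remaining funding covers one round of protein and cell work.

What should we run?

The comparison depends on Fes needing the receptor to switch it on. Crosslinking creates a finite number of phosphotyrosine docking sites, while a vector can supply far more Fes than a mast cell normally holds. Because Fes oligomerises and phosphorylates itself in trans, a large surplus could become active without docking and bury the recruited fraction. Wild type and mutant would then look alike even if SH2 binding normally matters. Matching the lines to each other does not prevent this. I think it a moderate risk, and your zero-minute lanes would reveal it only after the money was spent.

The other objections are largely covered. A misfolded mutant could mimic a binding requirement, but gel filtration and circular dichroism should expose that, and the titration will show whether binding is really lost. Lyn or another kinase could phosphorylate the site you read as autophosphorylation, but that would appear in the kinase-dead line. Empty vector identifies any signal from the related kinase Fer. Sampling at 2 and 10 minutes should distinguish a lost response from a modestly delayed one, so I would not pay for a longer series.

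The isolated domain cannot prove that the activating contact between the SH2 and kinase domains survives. That gap matters, because a damaged contact and a missing ligand predict the same silent mutant. What measurement would differ between them? A purely binding defect should leave the kinase-facing residues undisturbed when no peptide is present, whereas a structural side effect could already show there. A few displaced side chains would escape circular dichroism and gel filtration, so you need a comparison that resolves individual residues.

Make the two bacterial domains with nitrogen-15 and compare their assigned HSQC spectra without ligand, matching buffer, temperature and concentration. Then run the four lines and time course, sorting for roughly endogenous Fes levels.

If the mutant loses binding and activation while its interface peaks stay put, you have reasonable support for a binding requirement. Should those peaks move well beyond background or vanish, interface damage could account for any share of the lost activity, including none. The defensible claim would then be that an intact pocket is needed, with the role of binding unresolved.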